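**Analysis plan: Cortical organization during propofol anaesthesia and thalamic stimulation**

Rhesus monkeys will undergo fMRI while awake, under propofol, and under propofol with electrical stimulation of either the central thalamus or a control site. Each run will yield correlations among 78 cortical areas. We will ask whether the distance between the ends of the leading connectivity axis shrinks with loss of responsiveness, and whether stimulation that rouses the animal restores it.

We will cross two kernels, cosine and normalized angle, with row densities of 10%, 50% and 90%, because standard settings (normalized angle, 10%) can miss both contraction and re-expansion. Cosine at 10% will be primary. Diffusion alpha has little effect and will remain 0.5. Should any affinity graph be disconnected, density will rise for every run.

Gradient ranges will be contrasted only within a setting, and all standardized effects will be reported. Since evidence favouring any pipeline is slight, we will judge robustness by agreement in direction.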